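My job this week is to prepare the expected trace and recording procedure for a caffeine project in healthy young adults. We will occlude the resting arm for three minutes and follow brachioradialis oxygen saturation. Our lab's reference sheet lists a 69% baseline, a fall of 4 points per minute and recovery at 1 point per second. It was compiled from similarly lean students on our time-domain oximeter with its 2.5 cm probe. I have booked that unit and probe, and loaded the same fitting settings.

I should use the reference sheet as it stands and predict a minimum of about 57%.

I would hesitate if its slope had come from another kind of oximeter or an oxygen-consumption calculation. Reported saturation depends on the sampled volume and algorithm, and those shortcuts can overstate a time-domain fall about 2.5-fold. Here the instrument, spacing, fit, muscle and type of volunteer all match, so there is nothing to convert and no reason to arrange a device comparison.

My procedure will be the usual one.

1. I will locate the brachioradialis, record the overlying fat thickness and mark the probe position. Neighbouring muscles can desaturate at different rates, so placement should be consistent between visits.

2. With the arm supported and relaxed, I will record a stable baseline, expecting something near 69%.

3. I will inflate the cuff and confirm that the finger pulse disappears. This gives me evidence of occlusion that does not depend on how steep the trace looks.

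4. I will release at three minutes. Baseline minus rate times duration gives 69 − 4 × 3 = 57%, provided that the early slope persists. Individuals will scatter around that value, so it will not be an exclusion criterion.

5. I will keep recording through recovery. Regaining 12 points at 1 point per second should take roughly 12 seconds, after which I expect an overshoot and a gradual return.

6. I will inspect each trace for artefacts, then fit desaturation over the first minute and reoxygenation from release to the baseline crossing.

7. I will compare caffeine and control measurements directly, keeping the settings unchanged throughout. The sheet describes the expected control trace, and any caffeine effect remains to be measured.

The methods section will name the device and geometry so that readers can judge whether our rates apply to them. I can send out the procedure today.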